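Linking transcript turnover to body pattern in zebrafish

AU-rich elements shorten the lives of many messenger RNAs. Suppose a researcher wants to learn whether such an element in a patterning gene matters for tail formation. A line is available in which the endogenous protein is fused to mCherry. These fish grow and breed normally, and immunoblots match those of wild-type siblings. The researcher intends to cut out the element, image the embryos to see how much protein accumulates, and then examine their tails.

Create the same deletion in untagged fish as well as in the mCherry line. Normal growth and abundance do not establish full activity, and a mildly impaired fusion can accumulate without ever crossing the threshold for a malformed tail.

Use tagged embryos to quantify expression, dividing mutant by parental fluorescence after background subtraction, at the same stage and in the same cells. Grade tails in both mutants and both parents, but let the untagged pair decide whether the element matters. Evidence for this masking is narrow, so the comparison is also your test of whether it occurs here.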